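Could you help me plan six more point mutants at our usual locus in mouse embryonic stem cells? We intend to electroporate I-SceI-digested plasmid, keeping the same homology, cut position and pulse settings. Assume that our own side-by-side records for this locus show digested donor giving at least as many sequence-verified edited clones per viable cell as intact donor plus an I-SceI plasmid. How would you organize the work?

Keep digesting. Pre-cutting is a handicap at HPRT in electroporated HT1080 cells, where it gives roughly a third of the resistant colonies obtained by cutting inside the cell, and targeted clones are scarce or absent. That need not carry over to other systems, and your records address the outcome that matters, verified edits per viable cell, in your own.

Linearize each of the six donors, confirm digestion on a gel, purify and electroporate as usual. Then select, test both junctions by PCR, and bank the clones whose mutations you confirm by sequencing.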